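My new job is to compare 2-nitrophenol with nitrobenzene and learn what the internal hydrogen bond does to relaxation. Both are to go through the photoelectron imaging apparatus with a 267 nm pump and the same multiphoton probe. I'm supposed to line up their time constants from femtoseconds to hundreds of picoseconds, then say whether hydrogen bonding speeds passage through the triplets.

Identical settings won't make this comparison complete, because a multiphoton probe misses a picosecond step in both molecules. I could end up calling both pathways immeasurably fast and overlooking the very difference I'm after. I need broadband transient absorption on each, also pumped at 267 nm.

I'll run each compound in hexane and in isopropanol, probing from 340 to 750 nm. Nitrobenzene can go in at about 10 mM, and I'll adjust the nitrophenol to a similar absorbance. For nitrobenzene I expect a loss at 340–475 nm and a matching gain at 575–750 nm over roughly 5 ps. I'll compare lifetimes only within one medium, since its slowest decay is at least ten times slower in hexane than in the gas.

Then I'll sort the spectra. Where nothing new appears, fast decay is still a fair reading. Where bands move or narrow, I'll model cooling first. Where an additional decay matches a rise and the shapes hold still, I'll favor a missed intermediate and compute its ionization channels.

If those lie above our probe's reach, I'll try extreme ultraviolet and watch high binding energies. That does reveal picosecond dynamics in 2-nitrophenol, though with another pump wavelength. Whether it brings back nitrobenzene's step is an open question.

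Why would a probe that sees singlets miss a triplet? Ionization prefers to remove one electron and leave the rest in place. A triplet with no low-lying singlet counterpart could therefore need a higher cation state than we can reach. That may be what happens to nitrobenzene's T2, and calculations back reading the step as T2 feeding T1. Still, T2 could empty almost at once, with the step being T1 cooling or changing geometry.

I'll schedule the four solution runs alongside the imaging, and ask for a higher-energy probe only if spectra and calculation both indicate a hidden state.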